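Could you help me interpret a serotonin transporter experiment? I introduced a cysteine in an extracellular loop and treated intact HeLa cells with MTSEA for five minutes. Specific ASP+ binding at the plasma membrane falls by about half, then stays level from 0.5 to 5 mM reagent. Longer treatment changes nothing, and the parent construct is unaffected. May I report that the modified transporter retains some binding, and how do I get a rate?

Inhibition equals the fraction of protein modified times the effect of modifying it. For cytoplasm-facing cysteines, poor MTSEA entry can therefore mimic a partial effect, and detergent must be titrated first. Your cysteine is extracellular and meets the bath directly, so that titration is unnecessary.

Go ahead with the usual reading. The plateau and unaffected parent support reporting that modified transporters retain about half their binding under your assay conditions. Fit the curve to its observed plateau, take the midpoint as the molar IC50, and calculate k = ln(2)/(300 s × IC50).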